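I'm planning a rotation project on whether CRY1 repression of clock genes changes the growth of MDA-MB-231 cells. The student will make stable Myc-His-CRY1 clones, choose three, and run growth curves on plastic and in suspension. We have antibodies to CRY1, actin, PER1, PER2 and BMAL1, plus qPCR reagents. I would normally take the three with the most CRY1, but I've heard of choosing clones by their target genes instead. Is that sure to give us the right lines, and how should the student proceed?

No, it isn't sure. It is workable, but it has not been proven better than other screens. I would still use it here. An MDA-MB-231 line carrying this tagged protein can have less total CRY1 than its parent, even with over tenfold more CRY1 mRNA and repressed targets. Taking the three strongest lanes could throw away just the sort of line your project needs.

Have the student work in this order.

1. Isolate several independent CRY1 clones and several empty-vector clones. A clone that started with low clock output can look repressed, so you need to see how much clones differ without the transgene.
2. Grow them all, with the parent, as attached cultures for screening. Suspension growth can itself lower CRY1, so make any later comparisons within one format too.
3. Blot equal amounts of protein for CRY1 and normalize to actin. Find the tagged band, which runs above endogenous CRY1. Quantify each band and their sum, expecting the endogenous band to weaken. Discard nothing for a low sum.
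4. Measure mRNA of the direct target DBP in repeat cultures of the tagged clones and controls. It should fall in a working line.
5. Blot the other clock proteins, looking for less PER1 and PER2 and more BMAL1.
6. Set DBP against total CRY1. If DBP falls reproducibly without extra protein, drop the requirement for extra protein. If it falls only in clones with extra protein, abundance is a usable guide. If the controls vary as much as the CRY1 clones, try pools or inducible expression before starting growth curves.

Unless the comparison supports choosing by abundance, first try advancing every clone with a tagged band, however faint. Give the student the three with the most reproducible repression, and grow the empty-vector clones beside them in every growth experiment.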